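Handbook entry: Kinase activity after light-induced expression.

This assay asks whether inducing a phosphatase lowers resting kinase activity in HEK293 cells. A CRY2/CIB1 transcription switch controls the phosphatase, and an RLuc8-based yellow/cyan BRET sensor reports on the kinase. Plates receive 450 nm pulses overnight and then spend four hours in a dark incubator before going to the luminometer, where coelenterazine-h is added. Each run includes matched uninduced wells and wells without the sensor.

1. Check the order of illumination and measurement. Light near 440 nm can briefly dim RLuc8 with coelenterazine-h and inflate the yellow/cyan ratio, which matters for readings within about two minutes of exposure. These plates have been dark for four hours before they meet the substrate, so the standard readout applies and the 450 nm program can stay.
2. Add equal substrate to every well, and keep the delay before reading constant, because brightness changes as substrate is consumed.
3. Record both channels with the same settings throughout, so that wells can be compared.
4. Subtract each channel's background, taken from wells without the sensor. An uncorrected offset biases the ratio most in dim wells.
5. Calculate R = yellow/cyan for each well. Division largely removes differences in cell number and sensor expression. No readings need to be discarded for recovery from light.
6. Compare induced with uninduced wells within each run, and summarize the difference across independent runs, since wells on one plate share their preparation. Interpret that difference as an ordinary change in the sensor's state.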